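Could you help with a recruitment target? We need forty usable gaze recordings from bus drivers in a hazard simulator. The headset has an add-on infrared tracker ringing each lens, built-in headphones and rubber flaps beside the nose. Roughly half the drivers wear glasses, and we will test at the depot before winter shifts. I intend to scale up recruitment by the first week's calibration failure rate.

That rate will depend partly on how one piece of eyewear fits inside another. Where equipment crowds together, soft parts can get shoved across a sensor, and a loss caused by fitting gets counted as a fixed property of the population.

Your drivers' frames might turn the flaps up over the tracker's lights. Week one would then overstate unavoidable attrition, and the replacements would tilt your sample towards drivers without glasses.

This probably explains some failures on the Vive Pro Eye, where glasses can push flaps over the illuminators even while the picture looks fine. Glasses wearers generally calibrate on that headset once flaps and fog are dealt with. Yours may differ, so try it on a colleague in glasses and look at where the rubber ends up.

If it reaches the rings, fold it down as the headset goes on, every time. Warm the headset until neither its lenses nor the glasses mist up. Allow for noisier recordings from glasses wearers by validating their accuracy in the pilot. Count a calibration as failed only after removing the headset, checking flaps and fog, refitting and retrying, and base your target on the losses that remain.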